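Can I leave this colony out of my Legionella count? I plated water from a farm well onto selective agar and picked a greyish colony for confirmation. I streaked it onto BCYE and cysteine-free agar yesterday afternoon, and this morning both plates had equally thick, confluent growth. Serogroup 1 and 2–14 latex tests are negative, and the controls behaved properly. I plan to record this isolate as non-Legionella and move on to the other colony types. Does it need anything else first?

Yes, you can leave it out, and it needs no further testing for this count.

There is a case in which growth without cysteine plus negative latex wrongly excludes L. pneumophila. Some environmental strains form typical ground-glass colonies over several days on BCYE, grow more slowly and sparsely without cysteine, even on subculture, and react with neither latex reagent. An isolate like that should stay presumptive until mip qPCR or MALDI-MS settles what it is.

Your isolate, though, grew heavily overnight and did equally well on both media. Legionella is slow even on the agar that suits it, and those unusual strains are still visibly held back when cysteine is missing. You have a fast-growing organism that is indifferent to cysteine, which is just what the paired plates are meant to screen out. The negative latex fits that reading.

Record the growth and latex results and mark the isolate as non-Legionella. That verdict applies to this colony type, so work up the others as planned and give the original plate its full incubation before reporting the sample.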